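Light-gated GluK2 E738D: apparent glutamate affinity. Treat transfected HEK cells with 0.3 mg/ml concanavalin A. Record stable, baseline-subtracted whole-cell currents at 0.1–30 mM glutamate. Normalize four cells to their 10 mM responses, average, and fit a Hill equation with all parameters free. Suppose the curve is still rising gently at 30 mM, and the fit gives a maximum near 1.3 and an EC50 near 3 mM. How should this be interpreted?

Let's start with whether dividing by a nonsaturating response distorts the curve. For each cell, we divide every point by one constant, which changes the height but leaves the midpoint and slope alone. Because the maximum is free, the fit can recover that scale. Cells with very different affinities would be weighted slightly unequally, and noise at 10 mM would carry through, but with one construct and stable currents these effects should be small.

Next, are we extrapolating too far? With a Hill slope near one and an EC50 of 3 mM, we reach 10/13, or 77% of maximum, at 10 mM. The normalized maximum should then be 1.3, just as fitted. At 30 mM we reach about 91%, or 1.18 on our scale, so a gentle rise is expected. Even a true plateau of 1.4 would move the midpoint only to roughly 4 mM.

We can therefore report an apparent glutamate EC50 of about 3 mM, with a modestly extrapolated maximum about 30% above the 10 mM response. This indicates low apparent affinity with desensitization suppressed by concanavalin A. It reflects both binding and gating, so we shouldn't call it a dissociation constant.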